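An intron cut from a transcript leaves as a loop called a lariat. Some lariats probably stay on chromatin, where they are measured along with unfinished RNA. Their share of the signal would rise along the intron as the unfinished RNA's falls, which may explain why faster splicing can fail to produce the expected slope.

A better established case comes from antibiotic testing by Raman spectroscopy, which reads a cell's composition from scattered light. Near the inhibitory dose, some susceptible bacteria gain nucleic acid signal while others lose it, and the mean spectrum looks nearly untreated. Both measurements treat a mixture as one substance, allowing its members to offset one another.

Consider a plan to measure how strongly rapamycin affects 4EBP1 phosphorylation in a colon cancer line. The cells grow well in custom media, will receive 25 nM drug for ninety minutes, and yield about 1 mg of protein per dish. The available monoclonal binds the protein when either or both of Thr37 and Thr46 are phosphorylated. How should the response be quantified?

What this antibody sees is another mixture. Singly and doubly phosphorylated molecules correspond to the two groups of bacteria, and a Western band to the mean spectrum. For illustration, let the double form supply 80% of the starting signal and the single form 20%. If the first halves and the second triples, the band becomes 0.8 × 0.5 + 0.2 × 3 = 1.0 times its original strength. A responsive line would be recorded as resistant.

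An unchanged Western thus need not indicate resistance, and the forms must be quantified individually. Bacteria can be examined one at a time, but these molecules are best distinguished by mass. Label vehicle cultures with light amino acids and treated cultures with Lys8 and Arg10. Mix lysates equally by protein and digest 100–200 µg, preserving the epitope and both sites on one peptide. Desalt, capture overnight at 4°C with the same monoclonal, and analyse by MALDI. The forms differ by 79.97 Da, and each has a heavy partner 8 Da higher per lysine and 10 Da per arginine. Report each form's heavy-to-light ratio, divided by that of a separately captured, unmodified 4EBP1 peptide.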